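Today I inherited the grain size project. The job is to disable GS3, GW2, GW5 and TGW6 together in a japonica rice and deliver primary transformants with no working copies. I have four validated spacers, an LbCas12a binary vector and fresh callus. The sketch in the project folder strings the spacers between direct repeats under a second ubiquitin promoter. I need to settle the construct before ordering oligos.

Regenerated rice often retains unedited alleles with compact arrays, even though Cas12a can process them. A dedicated promoter won't rescue this sketch, and neither will ribozymes at just the ends. I'll give each crRNA an upstream hammerhead and a downstream HDV, then chain all four under their own strong Pol II promoter, apart from the nuclease. Near-complete biallelic editing takes both features. Since reports elsewhere are mixed, I'll check against the sketched version, sequencing at least 30 lines apiece with the same spacers and counting those biallelic at every gene.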